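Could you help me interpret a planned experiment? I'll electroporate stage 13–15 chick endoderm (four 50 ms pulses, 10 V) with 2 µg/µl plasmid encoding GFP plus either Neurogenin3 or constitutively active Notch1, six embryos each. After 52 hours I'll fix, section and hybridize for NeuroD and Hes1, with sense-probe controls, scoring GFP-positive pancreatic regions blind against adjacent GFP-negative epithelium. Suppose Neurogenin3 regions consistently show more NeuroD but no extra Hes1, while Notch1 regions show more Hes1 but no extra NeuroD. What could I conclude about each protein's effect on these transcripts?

You could conclude that, in this endoderm and at this time point, Neurogenin3 is sufficient to raise NeuroD transcripts and activated Notch1 is sufficient to raise Hes1 transcripts, with neither detectably raising the other's target. That fits Neurogenin3 driving an endocrine programme and Notch1 engaging its usual repressor, Hes1.

Because the adjacent GFP-negative epithelium carries little or no plasmid, it is natural to wonder whether electroporation, DNA load or GFP produced the differences. But both groups receive the same pulses, DNA concentration and reporter. If those induced NeuroD, it should also rise in the Notch1 regions, and if they induced Hes1, it should also rise in the Neurogenin3 regions. Nor can the procedure be preventing either transcript from responding, since each rises with one construct. The reciprocal pattern therefore points to the encoded proteins, with each group serving as a procedural control for the other. Sense probes, blind scoring and consistency across six embryos per group support that reading.

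After 52 hours, the increases could be direct or could follow from changes in cell state, so describe them as induction without claiming direct promoter binding. Likewise, "no extra" means no increase visible by in situ hybridization at that time. A suitable statement would be: "Neurogenin3 and activated Notch1 selectively increase NeuroD and Hes1 expression, respectively, in embryonic chick pancreatic endoderm."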